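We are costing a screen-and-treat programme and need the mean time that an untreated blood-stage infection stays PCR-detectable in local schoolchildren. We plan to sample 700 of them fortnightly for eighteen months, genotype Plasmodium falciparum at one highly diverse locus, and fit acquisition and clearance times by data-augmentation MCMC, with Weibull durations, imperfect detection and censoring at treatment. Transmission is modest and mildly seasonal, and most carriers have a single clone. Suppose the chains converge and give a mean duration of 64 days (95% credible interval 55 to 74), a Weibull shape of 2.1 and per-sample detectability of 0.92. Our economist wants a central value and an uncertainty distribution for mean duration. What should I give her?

A mean of 64 days spans four or five fortnightly visits, so the schedule should resolve a typical infection. With a shape of 2.1, only about 3% of fitted durations are shorter than a fortnight and almost none exceed six months. Eighteen months of follow-up is therefore ample, though convergence alone does not show that the model fits.

I next wonder whether a genotype's run of positive samples is the same thing as one infection. Reinfection with the same allele would join separate episodes, but modest transmission and a highly diverse locus make that uncommon. Competition during PCR could hide minority clones, but most carriers have only one. At a detectability of 0.92, two consecutive independent misses occur less than 1% of the time. Longer spells below the detection limit could still split a chronic infection, and would show up as the same allele returning in the same child.

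The infections that get treated may also be unlike those left alone, since symptoms go with higher density and weaker immunity. Censoring avoids counting a cure as natural clearance, but assumes those infections would otherwise have lasted like the rest. Nothing here indicates that treatment is frequent, and the infections a school screen finds will mainly be the symptomless ones informing this fit. I see no grounds for an adjustment, and mild seasonality offers none either.

The economist needs uncertainty about the mean. The Weibull describes variation between infections, with a standard deviation near 32 days, and would greatly overstate that uncertainty. Your credible interval implies about five days and is nearly symmetric on the log scale.

I would give her 64 days, with a lognormal distribution having a log-scale mean of 4.156 and standard deviation of 0.076, which reproduces roughly 55 to 74 days. My one check would be that alleles return after long gaps no more often than simulations from the fitted model predict. I expect that to pass, and am reasonably confident in this input for costing in these schoolchildren.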